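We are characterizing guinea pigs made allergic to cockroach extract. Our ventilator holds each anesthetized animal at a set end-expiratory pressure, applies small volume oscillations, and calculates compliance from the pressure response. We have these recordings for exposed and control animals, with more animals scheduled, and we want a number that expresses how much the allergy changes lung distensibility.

Compliance is a local slope, ΔV/ΔP, and lung volume is V = V₀ + delivered volume. Fixing the starting pressure leaves V₀ unknown, so different lungs can give similar slopes. Degassing sets V₀ ≈ 0 for all.

Therefore, under terminal anesthesia, ventilate with oxygen, occlude until it is absorbed, inflate fully, and fit the linear deflation slope.

This common origin probably explains why mite-allergic mice lose about 35% of full-range compliance but only 3% by oscillation. Guinea pigs need their own pilot, but unchanged oscillatory readings cannot demonstrate normal compliance.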